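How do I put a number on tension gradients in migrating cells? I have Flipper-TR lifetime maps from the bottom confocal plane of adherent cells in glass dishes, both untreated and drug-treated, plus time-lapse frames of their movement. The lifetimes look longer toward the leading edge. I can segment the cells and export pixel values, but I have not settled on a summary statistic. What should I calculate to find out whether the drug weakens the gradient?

Most people would first draw one region on the leading edge, another in the middle, and subtract. That could show a gradient even if your drug had abolished it. On glass, the outer 1–2 µm has a raised lifetime that survives retraction and actin arrest. The likely reason is that those pixels include membrane off the glass, which reads some 0.25 ns higher. Your actual signal is only around 0.2 ns, spread almost linearly over at least 10 µm.

Measure that long slope instead:

1. Identify fronts and rears from the time-lapse frames.
2. Build lifetime profiles in 0.5 µm steps of distance d from the nearest edge.
3. Drop everything closer to the edge than the point where the pooled rear profile levels out. Try 2–3 µm initially.
4. Fit τ = a − G·d to each remaining front profile, ending at 10–12 µm or sooner if the pooled curves flatten.
5. Compare G between treatments using an identical window.

These distances are rules of thumb, so make sure the rears give almost no slope and that dropping another micrometre hardly affects G. Very thin lamellipodia may still contribute some upper membrane signal.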